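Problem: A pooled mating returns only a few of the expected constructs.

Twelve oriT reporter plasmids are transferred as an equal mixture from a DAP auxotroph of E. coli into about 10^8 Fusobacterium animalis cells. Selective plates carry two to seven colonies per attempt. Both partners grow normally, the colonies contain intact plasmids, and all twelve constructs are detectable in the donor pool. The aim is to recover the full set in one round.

Likely cause: This yield is normal. Untreated recipients produce just 10^-8 to 10^-7 transconjugants per cell.

Remedy: Suspend the washed recipients in 12% (vol/vol) ethanol for 15 minutes, and wash again before they touch the donor. This can give around four times the efficiency. Do not default to heat shock, because 15 minutes at 42°C is unlikely to improve transfer in this organism.

Enlarge the mating as well. For 95% confidence of recovering k constructs, aim for k × ln(20k) independent transconjugants and divide by the efficiency. Twelve require about 66, or 0.7 to 7 billion untreated recipients, plus a margin for siblings and pool imbalance.

Mate anaerobically for 18 to 20 hours at 37°C on Columbia agar with hemin, menadione and 300 µM DAP, then select anaerobically without DAP.

Verification: The benefit is known from a single strain. Split several cultures into treated and untreated halves, measure viability before and after exposure, and compare total colonies alongside frequency. Shorten or weaken the treatment if many cells die. Confirm all twelve constructs by genotyping.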